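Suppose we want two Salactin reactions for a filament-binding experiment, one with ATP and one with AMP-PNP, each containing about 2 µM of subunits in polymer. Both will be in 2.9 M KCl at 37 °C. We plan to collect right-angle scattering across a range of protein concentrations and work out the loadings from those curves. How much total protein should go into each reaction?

Begin with mass balance. Above the critical concentration, Cc, roughly that much protein remains unassembled, so polymer P = C − Cc, where C is total protein. The loading we need is therefore C = 2 µM + Cc.

Assemblies scatter more light than free subunits. Ideally, the blank-corrected signal is near zero below Cc and follows S ≈ k(C − Cc) just above it. Finding Cc requires no knowledge of k, but it does require a visible rise.

That is where the plain buffer can fail. Salactin pellets with ATP in 2.9 M KCl, yet can give no scattering, which would wrongly put Cc above the whole series. With PEG 8000, the rise appears near the PEG-free pelleting threshold. How PEG achieves this is unsettled, but the calculation needs only the agreement.

1. Transfer Salactin into ATP-free 2.9 M KCl buffer. Determine C by BCA assay, because the protein lacks tryptophan.
2. Prepare dilutions bracketing 1 µM for ATP and reaching severalfold lower for AMP-PNP.
3. Include 17.6% PEG 8000, with either 3 mM MgATP or 2 mM MgAMP-PNP.
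4. Prepare ADP and protein-free controls at matching PEG and KCl, to flag aggregates or crystals.
5. Incubate for three hours at 37 °C, read at 90° and 315 nm, and subtract blanks. Each onset is an apparent Cc.
6. Obtain reference values from PEG-free series with 2.5 mM of either magnesium nucleotide, incubated likewise and spun at 436,000 × g for 30 minutes at 37 °C.

If the onsets were 0.9 and 0.2 µM, the loadings would be 2.9 and 2.2 µM. Scattering runs about 0.1 µM below pelleting, so PEG-free reactions would hold about 1.9 µM polymer, only 5% short. Load each reaction at 2 µM above its own apparent Cc.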